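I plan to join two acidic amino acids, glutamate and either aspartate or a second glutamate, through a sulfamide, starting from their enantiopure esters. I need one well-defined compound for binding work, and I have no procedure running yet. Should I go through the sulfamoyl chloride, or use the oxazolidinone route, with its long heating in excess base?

Start with the sulfamoyl chloride. For these pairs, the oxazolidinone route can give a mixture of diastereomers, whose extra NMR signals are easily dismissed as an impurity. The chloride route gives one set of carbon signals after purification. The route is a likely reason for that difference, though not an established one, so copy the whole procedure before varying anything.

For the aspartate–glutamate compound, reflux (S)-dimethyl aspartate hydrochloride (25.32 mmol) with sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL) for 24 hours, without base. Combine the isolated crude chloride (4.00 mmol) with (S)-dimethyl glutamate hydrochloride (4.39 mmol) in dichloromethane (30 mL), cool in ice and add triethylamine (5.38 mmol). Stir for 30 minutes at room temperature, wash and chromatograph. Hydrolyse the ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature. Acidify to pH 3, purify on C18 and crystallize the tetrasodium salt.

Make a reference from one partner's opposite enantiomer, spike it in to prove that your NMR or HPLC method resolves the diastereomers, and measure your product's ratio before using it.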